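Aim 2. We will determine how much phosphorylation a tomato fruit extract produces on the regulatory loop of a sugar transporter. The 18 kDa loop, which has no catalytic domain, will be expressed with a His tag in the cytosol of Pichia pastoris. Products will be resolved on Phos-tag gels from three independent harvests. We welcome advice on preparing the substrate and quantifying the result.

Review: This aim depends on a production organism whose own contribution is unmeasured. Whatever a standard stock brings along tends to be attributed to the treatment. Mice supplied with one retinal mutation, for example, can harbour another that makes the first appear far more destructive.

Here the yeast's kinases could reach the loop before the fruit's do, inflating the estimate. That is only a suspicion for this protein, but even bacterially made fragments lacking a kinase domain can arrive phosphorylated, probably by their host.

The shift therefore cannot be assigned to the extract without a baseline. Please compare untreated and phosphatase-treated loop on Phos-tag and ordinary gels. If there is a phosphatase-sensitive band specific to Phos-tag, and no priming phosphate is needed, treat the batch with untagged alkaline phosphatase. Recover the loop on Ni-NTA and recheck it. Use that batch for all three harvests, and report only the increase in shifted fraction from time zero.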